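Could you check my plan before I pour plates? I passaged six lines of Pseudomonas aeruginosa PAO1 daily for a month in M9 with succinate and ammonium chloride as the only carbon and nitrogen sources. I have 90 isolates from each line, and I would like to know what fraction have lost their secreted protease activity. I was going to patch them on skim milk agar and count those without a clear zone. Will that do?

Yes, use the milk plates as you planned. Patch fresh colonies onto quarter-strength LB agar with 4% skim milk, include the ancestor and a lasR mutant, and read them after 18 hours at 37°C. For each line, divide the number of patches that grew without a halo by the number that grew. Repeat any faint ones, and treat the six lines as your replicates.

Halos become misleading when a population has evolved on a protein such as casein and clearing is taken to mean cooperation. Living on casein requires a secreted aminopeptidase as well as LasB, the enzyme mainly responsible for the halo. Mutants in rpoS can then clear milk while relying on their neighbors' aminopeptidase, and you would look for them by their failure to grow on N-acetyl-L-glutamate as the sole nitrogen source.

Your cells lived on succinate and ammonium, which they take up directly. Even if rpoS mutants arose, there was no shared protein digestion for them to exploit. Report your counts as the frequency of isolates that have lost milk-clearing activity.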